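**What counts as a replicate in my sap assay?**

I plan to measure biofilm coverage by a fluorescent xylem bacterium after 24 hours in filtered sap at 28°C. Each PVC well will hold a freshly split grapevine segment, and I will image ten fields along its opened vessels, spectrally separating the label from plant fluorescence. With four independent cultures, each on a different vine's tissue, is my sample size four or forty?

**Best answer**

Wood autofluorescence is the usual objection, but your spectral separation addresses it. Before counting replicates, I would also ask whether the cells have their natural support as well as their natural liquid, since repetition cannot repair a biased assay. On bare PVC or glass, sap cultures can yield misleadingly little biofilm, probably because the vessel wall is missing.

That requires scoring attachment on a substitute material. You will score it on the vessel wall itself, and the PVC merely holds the sample.

Go ahead with a sample size of four. Calculate covered area over vessel area in each field, average the ten fields for each segment, and report the mean and spread of those four values.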